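Equal cell densities in diseased and healthy retinal mounts might be read hastily as proof that no cells died. Yet dissection removes variable amounts of the sparsely populated rim, raising the density of what remains. Diseased retinas possibly lose more rim, which can disguise a deficit.

Likewise, a poor harvest of epithelial cells from early rhesus placenta need not mean poor tissue. Stopping after a few enzyme digestions can leave most of them behind, possibly because they are freed only after surface material. Both results reflect what the preparation kept.

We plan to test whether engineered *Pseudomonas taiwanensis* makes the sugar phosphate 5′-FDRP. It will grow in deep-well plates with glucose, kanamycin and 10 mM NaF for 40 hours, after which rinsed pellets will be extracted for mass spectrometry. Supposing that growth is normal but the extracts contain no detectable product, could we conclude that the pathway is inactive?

Again, a verdict on the whole would rest on a remnant, and uneven distribution can make a handling loss look like biology. The pellet answers to the trimmed retina or the early digests, and the medium to what was left behind. As with the placenta, the abandoned portion could be the richest, so a functioning strain might be rejected.

We could not conclude inactivity. Fluoride-fed *P. putida* leaves most of its 5′-FDRP in the medium, and grows normally despite signs of membrane damage. The exit route is unresolved, and similar behaviour in *P. taiwanensis* is only a suspicion. To settle it, assay supernatant and rinse at submicromolar sensitivity beside a nonproducing control, and spike pellets before extraction to expose processing losses. If release explains the empty extracts, product should appear in the liquid from the engineered strain alone.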